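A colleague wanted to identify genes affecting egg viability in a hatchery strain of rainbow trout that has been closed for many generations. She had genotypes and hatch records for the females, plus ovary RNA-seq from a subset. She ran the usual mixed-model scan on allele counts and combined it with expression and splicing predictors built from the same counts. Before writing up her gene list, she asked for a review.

The analysis is reasonable for additive loci, but a closed strain may carry alleles that reduce egg viability only in homozygous mothers. Allele-count testing preserves roughly 2q/(1+q) of their chi-square signal at frequency q, so whole loci could be missing from her list.

She need not match the GWAS coding to the predictors. A haplotype with additive effects on RNA can have recessive effects on eggs, which makes recessive statistics a workable input for dosage-based S-PrediXcan.

She should add 1/0/0 and 0/0/1 scans, requiring minor allele and tested homozygote frequencies above about 0.5%. For each variant, she should choose the smaller recessive P value, reversing the effect for 1/0/0. Wherever those peaks outdo the additive ones, the unthresholded results should go into both S-PrediXcan and coloc.abf, for splicing and expression.

Reported genes should pass Bonferroni correction and have PP.H4 above 0.8, with the peak disappearing after conditioning on the best colocalized variant. Choosing between codings flatters P values, and the approach is lightly tested, so she should also examine background inflation.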